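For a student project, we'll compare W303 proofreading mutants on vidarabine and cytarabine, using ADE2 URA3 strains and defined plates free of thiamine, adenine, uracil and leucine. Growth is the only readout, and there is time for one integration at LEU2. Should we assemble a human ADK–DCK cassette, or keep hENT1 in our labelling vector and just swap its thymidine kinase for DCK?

The shortcut keeps a delivery component because earlier substrates needed it, and gives one catalyst two new jobs. Yet the output of a pathway depends mostly on its slowest reaction, which can change when the substrate does.

Here the retained part is hENT1, and the overstretched catalyst is deoxycytidine kinase, which prefers cytarabine. Your student might report that proofreading matters little for vidarabine when the drug was merely underactivated.

Assemble the new cassette. On those plates, yeast already imports enough of these nucleosides but scarcely begins phosphorylating them. Adenosine kinase and deoxycytidine kinase from humans together make both drugs effective without any added transporter. Have the student blot for both, then spot threefold dilutions on doses starting around 10–20 μM, with a kinase-free control. After five days, choose concentrations that hold back the engineered Pol δ mutant while sparing its parent.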